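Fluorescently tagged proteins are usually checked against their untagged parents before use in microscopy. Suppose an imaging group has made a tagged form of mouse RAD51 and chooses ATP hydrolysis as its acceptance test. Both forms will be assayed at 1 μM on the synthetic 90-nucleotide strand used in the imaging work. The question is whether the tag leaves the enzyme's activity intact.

Matching rates in one DNA-rich reaction would be insufficient grounds for acceptance. On long ssDNA, human RAD51 is fastest near 3 nucleotides per protomer and loses activity beyond that optimum. Surplus DNA can thus erase an almost twofold advantage over an impaired protein. Mouse RAD51 on an oligonucleotide might plateau instead, so its response must be measured.

Express DNA as nucleotides: the stoichiometric 3 μM corresponds to only about 33 nM of this strand. With ATP at 1 mM, assay both forms at 0, 1, 2, 3, 4, 6, 10 and 30 μM nucleotides, and plot absolute rates.

If the tag moves the maximum toward more DNA, it may hinder binding or assembly. Verify the protein concentrations and test binding directly. If the maximum stays in place but is lower, and added DNA cannot restore it, weak binding is unlikely to be responsible.

Where the optima coincide, compare kcat and Km there, using about 5 μM to 1 mM ATP. Strand exchange requires its own acceptance test.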